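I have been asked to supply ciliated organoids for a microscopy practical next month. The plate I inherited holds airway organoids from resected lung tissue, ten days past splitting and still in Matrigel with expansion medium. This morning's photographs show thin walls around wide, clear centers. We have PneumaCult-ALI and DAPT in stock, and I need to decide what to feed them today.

Is there any reason to delay differentiation? Swab-derived nasal organoids usually stay solid, probably leaving inward-facing cilia no room, and those would get four days in growth-factor-free Advanced DMEM/F-12 first. Labs report mixed results with that, so it needs checking against a direct switch wherever it is used. Mine are from lung and already have open cavities, so there is nothing to fix. I will change to complete PneumaCult-ALI with 10 µM DAPT today, feed on alternate days, and count how many beat before the class.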